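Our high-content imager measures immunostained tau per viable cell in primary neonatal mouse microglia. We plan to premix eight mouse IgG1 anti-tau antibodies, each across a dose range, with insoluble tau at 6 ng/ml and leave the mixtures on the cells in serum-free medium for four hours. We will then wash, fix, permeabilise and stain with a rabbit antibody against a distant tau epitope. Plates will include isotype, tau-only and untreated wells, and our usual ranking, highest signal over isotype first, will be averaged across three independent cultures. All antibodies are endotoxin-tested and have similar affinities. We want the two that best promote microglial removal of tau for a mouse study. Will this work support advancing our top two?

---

Tau seen in a microglial cell at four hours is whatever has bound or entered, minus whatever has been degraded or released. Does a brighter cell then mean more removal? Suppose one antibody brings in 100 units and the cell destroys 80, while another brings in 60 and the cell destroys 10. The signals are 20 and 50, so the second wins despite taking up less and destroying far less. Cargo can reach lysosomes within an hour, so even with slowly digested aggregates, four hours leaves room for this reversal.

Would the shared isotype and similar affinities make degradation equal across the panel? They make Fc receptor recognition and occupancy more comparable. But epitope and binding geometry can still change complex size, routing and protease access. An antibody that shields tau, or holds large clumps on the cell surface, could score very well. Subtracting the isotype signal cannot reveal that, and three cultures would simply reproduce the bias.

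Could the test antibodies block detection? The rabbit antibody binds a distant epitope, so direct competition is unlikely. Proteolysis can erase that epitope, however, which again makes successful disposal look like weak uptake.

What about nonspecific activation or toxicity? Endotoxin testing addresses the obvious contaminant, serum-free medium removes competing serum immunoglobulin, and scoring viable cells limits distortion from cell loss. Those do not worry me much. The unresolved issue is that accumulation and removal can rank in opposite orders.

I would not advance the top two on this ranking alone. I am confident the readout is ambiguous, though I cannot tell whether it would actually misorder these eight. Run a short loading pulse, wash, follow a chase, and choose the two antibodies giving the greatest loss of tau from cells and medium combined, measured by a sensitive assay after dissociating the complexes. Include parallel wells with lysosomal inhibitors to confirm that the loss reflects degradation.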